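Researchers who study bacterial RNA tend to expect one mutation to break one contact. They alter a small RNA, then alter its target to match, hoping to restore regulation. But the same letters sometimes pair with two stretches of the target. Mending just one can leave regulation broken, and a true partnership gets dismissed.

Protein engineers can likewise overshoot. Snipping a flexible loop out of a DNA polymerase at its published boundaries may also remove a single amino acid that holds the DNA in place. The whole loop receives credit for that amino acid's work. In each field, the experimenter counts one change while the molecule suffers two.

Cell biologists should keep this in mind when questions like the following arise.

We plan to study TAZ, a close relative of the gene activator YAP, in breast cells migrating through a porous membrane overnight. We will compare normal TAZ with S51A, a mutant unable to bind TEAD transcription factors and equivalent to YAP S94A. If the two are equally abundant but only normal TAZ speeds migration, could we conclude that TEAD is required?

Here again a conclusion hangs on one edit having one effect, although a docking site can serve several molecules and fail them all at once. TEAD occupies the loop's position as the obvious explanation, and any other partner using that site would be the overlooked amino acid. The error would exaggerate TEAD's importance. For TAZ and migration this is only a suspicion, and the result would establish just that the altered region is needed.

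For YAP, the problem is known. S94A also weakens association with serum response factor, and in basal-type mammary cells it erases IL6 production and sphere growth induced by YAP, both of which rise when TEAD is depleted. Test TAZ as one should test YAP: keep it normal and knock down every expressed TEAD, with empty-vector and control-knockdown comparisons. Confirm that TEAD's targets CYR61 and ANKRD1 subside. If TEAD is required, TAZ's boost to migration should then disappear while the cells remain healthy.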